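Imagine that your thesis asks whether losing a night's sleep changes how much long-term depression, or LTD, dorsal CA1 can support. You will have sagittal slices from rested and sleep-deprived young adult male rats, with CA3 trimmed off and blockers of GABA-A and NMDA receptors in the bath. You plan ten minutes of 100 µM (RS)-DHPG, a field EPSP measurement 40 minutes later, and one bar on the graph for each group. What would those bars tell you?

Each bar arises from two things: how far the synapses are able to weaken, and how much of that weakening your dose calls up. In these slices, 100 µM calls up only about half. So suppose the sleep-deprived bar is taller. Perhaps those synapses can weaken further, or perhaps they just respond to less DHPG. Your graph would look the same either way.

To tell them apart, you need the whole curve. Give each slice one treatment, choosing among no drug, 10, 30, 100 and 300 micromolar, and 1 and 3 millimolar. Yes, I do mean millimolar! Expect about double the customary depression up there, and make sure those last two points agree, because that is your evidence of a plateau.

With that much drug, you also check that the fibre volley survives unchanged and that antagonists of mGlu1 and mGlu5, given together, stop the LTD. If either check fails at 1 millimolar, come down to 300 micromolar and try again.

Then fit each group with a variable-slope curve. Put the EC50s in one panel and the maxima in another, and answer your thesis question from the maxima.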